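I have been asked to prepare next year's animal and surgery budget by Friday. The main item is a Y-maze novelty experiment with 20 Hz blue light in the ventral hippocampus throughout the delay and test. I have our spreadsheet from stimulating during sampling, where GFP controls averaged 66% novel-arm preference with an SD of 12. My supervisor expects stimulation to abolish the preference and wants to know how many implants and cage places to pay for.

A quick budget built on 66% could buy a small fraction of the mice we need. For 80% power at a two-sided 5% level, each group needs about 16 × SD²/(control mean − 50)² animals. That gives nine per group, or 18 implants.

But those controls were scored with the laser off. Light through the delay and test can take even GFP mice to chance, perhaps because the flashes distract them. I should pencil in 50–55%. At 55%, I need 93 per group, or 186 implants. At 50%, no budget is enough, because stimulation has nothing to remove.

The evidence is slim and our rig may behave better, so I will request the money in two stages. The first covers tethered, opsin-free pilot groups given no light, sampling light, or delay-and-test light. I will cover their implants and habituate them to flashes, although neither is a proven fix.

The second stage depends on that last group clearly beating chance, and its mean and SD will set the order. Otherwise, I will cost a rewarded alternation experiment.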